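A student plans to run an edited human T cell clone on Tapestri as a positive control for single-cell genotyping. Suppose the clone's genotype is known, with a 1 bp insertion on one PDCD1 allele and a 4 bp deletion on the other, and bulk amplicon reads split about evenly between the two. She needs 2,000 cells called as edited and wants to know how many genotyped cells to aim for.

**1. When is a bulk editing rate a risky basis for such a plan?**

It is risky when long deletions are common. At a PDCD1 site rich in them in primary human T cells, Tapestri reports substantially fewer edited alleles than bulk sequencing, and deletions over about 40 bp are scarcer in its data. With that sort of sample, you compare both assays' indel-length histograms on one edited pool before sizing a large run. Until then, the fraction of all bulk reads with small indels serves as an uncalibrated starting point.

**2. Does this clone call for that precaution?**

No. What matters is which alleles the sample contains, and sharing the gene name is no reason to discount the rate. Both copies carry known changes of a few bases at most, so there is no long deletion to miss.

**3. What should she aim for?**

She can reasonably expect nearly every genotyped cell to be called edited. She should go ahead with a run that yields a little over 2,000 cells genotyped at PDCD1.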